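A milky front creeps across a piece of chick retina at a few millimetres a minute, and behind it the responses to light fade. This wave of depolarisation tends to start at a cut corner, probably from minor injury, which is why people round off their pieces before recording. Notice what is general here. Living tissue reacts to being prepared, and the reaction is in place before you take your first reading.

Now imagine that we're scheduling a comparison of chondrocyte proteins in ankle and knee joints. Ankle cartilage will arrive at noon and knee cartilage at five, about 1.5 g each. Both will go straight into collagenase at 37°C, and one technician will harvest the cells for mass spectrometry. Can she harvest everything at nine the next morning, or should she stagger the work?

Where the retina meets a blade, our cells meet enzymes, and they spend the night changing their proteins. Stress proteins such as HMOX1 climb steeply. With one harvest, ankle cells get five more hours of this, and we might call the result a difference between joints. Staggering evens out the exposure, but leaves both groups altered.

The physiologist needs her tissue alive, so she can only avoid provoking it. We have a stronger option, which is to fix the cartilage before digesting it. Don't settle for speed and a translation inhibitor, as the cells would go on signalling and destroying proteins. On arrival, give each sample 2 hours in 0.1% paraformaldehyde at 4°C, a PBS wash, and an hour in 0.1% pronase at 37°C. Overnight collagenase still frees the cells, and roughly 7,000 proteins remain measurable. Book those three extra hours first, and then arrange the harvests to give similar digestion times.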